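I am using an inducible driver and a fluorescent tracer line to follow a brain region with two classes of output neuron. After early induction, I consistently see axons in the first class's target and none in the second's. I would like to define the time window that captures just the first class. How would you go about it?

Most people would add induction times and more animals. Yet if the tracer line expresses poorly in the second class, that whole series will show a selective window that does not exist. Begin instead with a broad, directly Cre-dependent nuclear reporter to find when the second class recombines most. Induce your tracer line then, and see whether those axons show up. If they do not, it cannot define your window. Then repeat your early induction with a tracer at a different locus, at the same dose. Call the window selective only if a reporter able to show the second class still finds it absent.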